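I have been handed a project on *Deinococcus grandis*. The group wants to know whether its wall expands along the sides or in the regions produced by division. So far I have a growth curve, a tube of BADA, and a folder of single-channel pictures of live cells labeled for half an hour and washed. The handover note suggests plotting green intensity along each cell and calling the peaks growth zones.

Before interpreting any peak, I need to locate the septa with a membrane stain and see whether BADA labels them. In live *D. radiodurans*, this sort of pulse colors the periphery but leaves actively growing septa essentially blank. An intensity profile would miss their growth completely. The evidence is narrow and the cause unknown, so I cannot assume that a relative behaves either the same way or differently.

I'll start with exponential cells at 30 °C, give them about 30 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more, and wash. Those conditions may need adjusting for this species. I'll image some immediately and examine each channel alone, since weak red can disappear in an overlay.

If the septa are green too, I lack the contrast needed to track them this way. If they are red-only within fully green outer walls, I have two distinguishable regions to follow.

In that case, I'll return the washed culture to the incubator for one measured doubling, alongside an unstained control to check its growth. Then I'll image a fresh aliquot, because repeated exposure to two lasers could stall the cells.

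I want 40–50 newly separated, symmetric pairs at each time, drawn from independent cultures and showing no new ingrowth. My baseline is one cell's green wall and unlabeled septum. My endpoint is the green and unlabeled length around the outside of two daughters, leaving out the septum just built between them. Ellipse fits suit round cells, but these are rods, so I'll trace their membrane contours.

Finally, I'll compare each length between times with a Mann–Whitney test. A gain in green alone means peripheral expansion, a gain in red-only length alone means septum-derived expansion, and gains in both mean that both contribute. All of this requires BADA to stay where it was incorporated, so blurred or vanishing boundaries would make me withhold that interpretation.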